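One spin in an ultracentrifuge can take nearly all the glow out of a small preparation of vesicles, tiny membrane sacs loaded with fluorescent cargo. The spin is meant to remove loose cargo, but most of the vesicles probably go missing too, and a functioning carrier appears inert.

Blood chemists risk a quieter loss when they use solvent to clear protein from serum. Unless the sample is acidified first, many metabolites read lower, probably because they remain bound to the discarded protein. In each case, a weak signal may say more about the handling than about the original sample.

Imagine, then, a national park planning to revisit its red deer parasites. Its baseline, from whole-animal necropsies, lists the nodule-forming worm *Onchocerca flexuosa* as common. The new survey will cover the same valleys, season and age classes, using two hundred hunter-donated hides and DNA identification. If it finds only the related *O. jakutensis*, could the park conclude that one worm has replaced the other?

Here, too, something is set aside before the measurement, namely the entire skinned body. Nodules of *O. jakutensis* cling to the hide. Those of *O. flexuosa* lie mainly in the connective tissue covering the back muscles, and go home with the venison. The change of sampling alone could produce an apparent replacement.

From hides, the park could report the proportion with confirmed *O. jakutensis*, adding that *O. flexuosa* might be as common as ever. To say more, staff must attend skinning and choose animals regardless of visible lumps. They should search each inner hide and its untrimmed carcass, from shoulder blades to sacrum and over the thighs, and identify the worms on both.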